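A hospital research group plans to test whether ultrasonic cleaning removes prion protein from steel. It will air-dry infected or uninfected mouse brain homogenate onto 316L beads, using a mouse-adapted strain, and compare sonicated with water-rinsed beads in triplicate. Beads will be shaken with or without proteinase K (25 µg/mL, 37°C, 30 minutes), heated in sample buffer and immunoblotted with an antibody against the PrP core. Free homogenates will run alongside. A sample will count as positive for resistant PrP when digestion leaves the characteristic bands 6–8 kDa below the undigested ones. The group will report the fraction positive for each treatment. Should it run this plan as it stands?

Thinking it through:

The group cares about prion protein left on steel, but it will record a band shift in whatever comes off the steel. Loose homogenate could be lost during either wash, but the rinsed beads account for that. Dried normal PrP might escape digestion and look resistant, but the uninfected beads should expose it. Blot sensitivity limits any claim about infectivity, though the stated aim is only protein removal.

The scoring rule bothers me more. The 6 to 8 kDa shift arises because proteinase K trims the exposed amino terminus and spares the core. The free homogenates will confirm that this happens in suspension, which says little about protein dried onto metal. That same terminus binds metal ions and could plausibly help anchor PrP to steel. If it is shielded there, resistant PrP could survive digestion at nearly full length. If it is instead clipped during drying or elution, the undigested bands would already run low. Either way, a contaminated bead would show little shift and be scored negative.

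Would the rinsed beads reveal this? They would if all their PrP behaved oddly. But they may carry a thick deposit that digests normally, while sonication leaves only the layer touching the metal. Every control would then look right while the cleaning was overrated. That layer is also the likeliest to resist elution in sample buffer.

I can't be sure steel alters the pattern, but the risk is credible enough that I would not run the plan as written. I would quantify all PrP signal surviving digestion, at any size, against identically treated uninfected beads, and treat the shift as supporting evidence only. I would also probe the extracted beads directly for retained PrP, after denaturation to expose the epitope, before reading an empty lane as clean steel.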